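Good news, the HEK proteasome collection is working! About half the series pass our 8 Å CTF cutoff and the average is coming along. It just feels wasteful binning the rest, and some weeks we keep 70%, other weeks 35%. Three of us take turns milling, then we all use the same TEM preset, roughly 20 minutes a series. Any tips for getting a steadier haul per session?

My best bet is lamella thickness varying between the three of you, since it strongly affects CTF fits and the TEM preset is constant. Measure thickness in existing tomograms, including rejects, and plot it against CTF fit resolution, labelled by miller and session.

If thickness explains it, adopt the best miller's recipe. Aim for about 150 nm, polish at 30 to 50 pA, and agree on one endpoint using identical SEM settings. Rough mill everything first, then polish all sites in the last hour or so to limit ice growth. Automated milling helps with consistency if you have it.

If bad weeks hit everyone, look for transfer frost, then ice reflections from poorly vitrified cells. Drier transfers help the former, while smaller, isolated cells and better blotting help the latter. If thin, clean lamellae fail, check the frames for drift or charging.

At the TEM, take a quick low-dose image of each target and estimate thickness from its filtered intensity relative to vacuum. Set a cutoff from your plot, probably around 200 nm. Every doomed target skipped saves 20 minutes. Extra dose per image is unlikely to rescue those targets. With the lamella lying flat, it tends to raise the fit's confidence score while barely changing the fitted resolution.

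Before binning more, make sure the 8 Å cutoff applies only to tilts near the lamella's flat orientation. Try adding the 8 to 10 Å series that align well, and keep them if the map improves.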